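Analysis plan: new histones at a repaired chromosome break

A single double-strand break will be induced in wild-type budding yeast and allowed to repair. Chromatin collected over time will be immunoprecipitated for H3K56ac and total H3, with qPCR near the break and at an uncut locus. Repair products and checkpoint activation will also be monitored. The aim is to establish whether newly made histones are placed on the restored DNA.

ChIP reports deposition minus removal, and sirtuins appear to remove H3K56ac fast enough to hide its arrival, even with the checkpoint active. A flat untreated trace will therefore not count as evidence against deposition.

Half of each culture will receive the sirtuin inhibitor nicotinamide at 25 mM, from before reassembly until the last harvest. We will sample densely as repair products emerge, since the treated signal also fades. For each locus, we will plot (H3K56ac IP/input)/(H3 IP/input) relative to its value before cutting. A transient, break-specific rise confined to treated cells will support deposition followed by deacetylation.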